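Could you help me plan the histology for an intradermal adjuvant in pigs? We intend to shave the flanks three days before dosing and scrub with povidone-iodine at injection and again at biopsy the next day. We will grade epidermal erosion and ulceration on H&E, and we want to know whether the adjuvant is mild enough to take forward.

First find out what your preparation does by itself. In healthy horses, shaving plus chlorhexidine scrubbing ulcerates the epidermis microscopically without an injection, and saline sites are affected even when shaved days before biopsy. Whether this extends to pigs or povidone-iodine is unsettled, so start with a small check.

In two or three pigs, biopsy uninjected patches on your intended timetable. Include untouched, shaved-only, clipped-and-scrubbed, and shaved-and-scrubbed skin, and have the sections read blind. Inspecting the live animal is no substitute. If ulcers appear, try delaying the shave until just before biopsy, or gentler antisepsis if they track with scrubbing. Both remedies are unproven, so confirm the outcome in sections.

In the main experiment, give every pig a saline site on the opposite flank and a prepared, uninjected patch. Match all handling, including any local anaesthetic. Should those controls ulcerate, similar grades at adjuvant sites cannot support a claim that it spares the epidermis. Compare within each pig, and hold the adjuvant responsible only for ulceration above the control level.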